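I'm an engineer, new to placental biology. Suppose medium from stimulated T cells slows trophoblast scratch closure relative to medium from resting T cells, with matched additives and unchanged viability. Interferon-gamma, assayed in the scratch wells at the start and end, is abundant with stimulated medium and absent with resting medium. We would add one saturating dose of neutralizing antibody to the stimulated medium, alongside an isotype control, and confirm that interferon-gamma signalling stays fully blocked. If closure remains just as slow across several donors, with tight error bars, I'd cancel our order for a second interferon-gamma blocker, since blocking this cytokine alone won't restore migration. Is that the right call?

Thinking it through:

The decision depends on whether a failed rescue could simply mean failed blockade. Interferon-gamma might have decayed or stuck to plastic before reaching the trophoblasts, but it is measured in the scratch wells at both ends, so exposure is established. The antibody might be overwhelmed, run out, or miss cytokine held near the cell surface. Each of those would leave residual signalling, which the plan explicitly checks for throughout.

Could the antibody itself slow closure and conceal a rescue? The isotype control covers general antibody effects, and an effect specific to the immune complexes would have to cancel the rescue almost exactly across donors, which seems unlikely. Matched additives and unchanged viability make stimulant carryover and cell death poor explanations. Tight error bars make a sizeable hidden rescue unlikely too.

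Stimulated T cells also release other factors, such as TNF, and consume nutrients. Those changes travel with the medium and could be enough to slow closure, even if interferon-gamma can do so as well. Interferon-gamma might also have shaped what the T cells secreted before collection. But a second blocker added to the same medium would leave all of that untouched. Scratch closure includes proliferation as well as movement, yet that also gives no reason for another blocker to succeed where complete blockade failed.

So yes, given that result I would cancel the order with good confidence. It would show that blocking interferon-gamma alone does not restore closure in this assay, while leaving open whether it contributes alongside other factors.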